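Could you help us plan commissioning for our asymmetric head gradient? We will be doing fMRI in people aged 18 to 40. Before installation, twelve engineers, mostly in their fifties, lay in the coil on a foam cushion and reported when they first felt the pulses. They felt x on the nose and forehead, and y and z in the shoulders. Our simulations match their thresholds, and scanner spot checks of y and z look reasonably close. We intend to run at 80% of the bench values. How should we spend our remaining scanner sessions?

Spend them on x, the left-right axis. Its scanner threshold can fall well beyond your 20% margin, and agreement on y, z, or simulations does not rule that out.

Your bench setup could inflate it in two ways. The facial threshold can rise by roughly 20 mT/m for each centimeter the head sits footward, and because the shoulders block deeper insertion, unimaged errors probably run outward. It also rises with age more than the others do, and your engineers are older than your participants.

1. Recruit 20–30 people spanning 18 to 40, since individual thresholds vary more than twofold. Recalling the engineers would check the setup but retain their age bias.
2. Use your actual RF coil at the deepest insertion you will allow. On localizer images, measure the offset from isocenter of the glabella, between the eyebrows.
3. At several rise times, raise the amplitude to first sensation, refine in small steps, and note where it is felt. Repeat at 2 and 4 cm footward.
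4. Fit the yes/no outcomes to logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ. Here τ and G are zero-to-peak rise time and amplitude, and φₖ are mean-centered age and offset. Include people who felt nothing at the hardware maximum.
5. Compute G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2 for your intended ages at the deepest position. Half of people feel that amplitude, so set limits accordingly.
6. Compare bench and scanner at matched age and position before pooling. Divide any leftover gap by your position slope to see whether a believable displacement explains it.

If the limit proves restrictive, deliberate footward placement recovers some performance, although distortion and resolution loss become limiting past about 2 cm. These magnitudes rest on a single coil, and the shares due to position, age, and anatomy are unsettled, so rely on your own slope.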